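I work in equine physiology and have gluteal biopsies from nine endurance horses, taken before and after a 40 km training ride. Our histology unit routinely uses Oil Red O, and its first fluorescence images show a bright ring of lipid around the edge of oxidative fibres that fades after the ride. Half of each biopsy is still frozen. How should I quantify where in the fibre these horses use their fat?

Start by staining the frozen halves with BODIPY 493/503. Oil Red O can miss half or more of the droplets that BODIPY detects, and it tilts the apparent distribution outwards. High background may obscure droplets, while membrane lipids may add signal at the edge. A fading ring is therefore compatible with fat being used throughout the fibre, however many horses show it.

Here is how I would run the work.

1. Put each horse's pre-ride and post-ride cryosections on the same slide. Fix them, label fibre type and laminin, and then incubate with BODIPY for 20 minutes away from light.
2. Excite at 488 nm and document the emission window. A 570–650 nm window has been used with the aim of favouring triglyceride, although it lies well above the dye's green peak.
3. Finish imaging within about a day, since droplet counts can drop even while stained area holds.
4. Use the laminin outline to divide each fibre into an outer band and a centre. Try 2 µm and 5 µm, as the narrower band may better represent the subsarcolemmal pool.
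5. Apply uniform thresholds and calculate 100 × stained area / region area. Record droplet density and size as well.
6. Begin with at least 13 fibres of each type per biopsy. Repeatedly subsample a larger pilot set to see where the means stabilise.
7. Remeasure the same fibres on serial sections. Your effect should exceed the coefficient of variation, 100 × SD / mean, which should be roughly 5–10%.
8. Test the region-by-time interaction, treating horses as the replicates.

This advice rests on sparse human evidence, so run both dyes on neighbouring sections to check it in horses. BODIPY is not proven unbiased either, and electron microscopy would provide an independent view. Until the restaining is done, describe reduced peripheral staining and acknowledge that central use may have gone undetected.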